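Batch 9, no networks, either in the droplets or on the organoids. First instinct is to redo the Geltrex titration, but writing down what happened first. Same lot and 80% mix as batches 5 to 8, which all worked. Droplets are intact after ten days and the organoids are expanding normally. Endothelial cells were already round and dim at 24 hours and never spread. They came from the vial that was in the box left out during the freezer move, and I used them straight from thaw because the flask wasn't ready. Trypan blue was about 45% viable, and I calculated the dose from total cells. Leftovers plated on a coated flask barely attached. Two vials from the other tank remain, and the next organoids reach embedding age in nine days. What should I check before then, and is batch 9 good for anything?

The endothelial cells are almost certainly the problem, so I can skip the titration. The vial probably warmed during the move, I gave under half the live dose with no recovery time, and the survivors barely attached even without Geltrex.

Before the next embedding:

- I'll thaw one vial from the other tank today into a coated flask, change the medium tomorrow and keep the second in reserve. I want roughly 80% viability or better and good attachment by 24 hours.
- Around day four or five, I'll passage and set up a few static endothelial-only droplets in 40% Geltrex. Cords within two or three days clear the cells. Only if healthy cells fail there will I revisit the medium and Geltrex. I'll still embed at 80%, which survives shaking and delivers cells to the organoid as it degrades, but even good cells may barely connect in that mix alone.
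- If the thaw is poor, I'll check my medium and coating before risking the last vial, and order or borrow cells immediately. Embedding a few days late beats using cells straight from thaw.
- On the day, I'll dose by live count, and freeze spare cells as soon as I have enough.

Batch 9 is still useful for staining practice, sectioning or a rescue trial with healthy cells. It isn't a clean endothelial-free control, since it contained dying cells, and it stays out of the vascular analysis. Everything else from that box needs flagging as suspect.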